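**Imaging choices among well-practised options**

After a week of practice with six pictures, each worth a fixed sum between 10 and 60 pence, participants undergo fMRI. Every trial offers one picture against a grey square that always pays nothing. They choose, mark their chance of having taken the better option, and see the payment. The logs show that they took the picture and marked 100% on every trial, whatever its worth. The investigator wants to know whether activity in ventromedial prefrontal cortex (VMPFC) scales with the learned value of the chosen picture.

A standard parametric analysis suits these data. It becomes misleading when people are still discovering which option is better, because trials with high chosen value then tend to be trials with high confidence. VMPFC activity correlates with confidence, so a model containing value alone may credit value with both effects. The remedy in that case is to z-score chosen value and trial-by-trial confidence and enter them together, without orthogonalisation.

In this experiment, participants were as certain about taking 10 pence as about taking 60. Value varied sixfold while reported confidence stayed fixed, and a constant cannot explain differences between trials. Its contribution is absorbed by the unmodulated cue regressor. Indeed, the ratings could not be z-scored, since their standard deviation is zero. Perfect accuracy alone would not have established this, because equally accurate choices can be made with unequal confidence. Here, the participants' own reports establish it.

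Proceed as follows.

1. Assign each trial the sum attached to its chosen picture. The payments are fixed and well learned, so there is no learning curve to fit.
2. Standardise these values within participant and run.
3. Specify events for picture onset, button press, scale marking and payment. Attach chosen value to picture onset, response side to the press, and cursor displacement to the marking. Omit prediction error, since every payment is fully expected.
4. Convolve the regressors with a haemodynamic response function, include head motion and slow drift terms, and fit each participant's data.
5. Extract the mean value coefficient from a VMPFC region selected independently of these scans.
6. Run a one-sample t-test across participants, and report the mean effect with its interval.

If the effect is reliably positive, report that VMPFC activity scales with chosen value in these practised decisions. The conclusion applies to the stage that was scanned, after learning was complete.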